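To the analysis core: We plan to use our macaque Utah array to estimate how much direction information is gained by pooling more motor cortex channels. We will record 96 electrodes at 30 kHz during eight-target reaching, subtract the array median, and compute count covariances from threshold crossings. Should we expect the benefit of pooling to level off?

Your estimate treats each electrode as a separate witness. When detectors share a fluctuating input, however, it can trip several at once, and their agreement looks like a property of the sources. Here the median removes only array-wide voltage. Local background survives and can cause joint crossings even 400 μm apart, with normal-looking waveforms. Correlations would rise, so you could see a plateau and wrongly attribute it to redundancy among neurons.

Measure the fraction of crossings coinciding within ±0.5 ms. Chance is about 3% at 30 spikes/s. If there is a widespread excess, whiten across channels before thresholding. Apply ZCA whitening once, mark events above 3σ, and re-estimate the covariance from the unwhitened voltage without them. Whiten the full recording with that estimate and detect negative crossings, starting at 6σ. Build your pooling curve once coincidences approach chance with rates largely preserved.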